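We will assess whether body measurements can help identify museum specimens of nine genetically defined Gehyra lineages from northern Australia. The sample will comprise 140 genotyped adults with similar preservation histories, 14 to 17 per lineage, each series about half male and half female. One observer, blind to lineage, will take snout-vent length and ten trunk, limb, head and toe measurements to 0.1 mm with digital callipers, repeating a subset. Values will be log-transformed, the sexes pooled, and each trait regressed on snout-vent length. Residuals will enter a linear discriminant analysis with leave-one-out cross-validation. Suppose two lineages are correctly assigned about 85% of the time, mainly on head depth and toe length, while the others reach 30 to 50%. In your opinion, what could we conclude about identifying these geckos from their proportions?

I start by asking what differs between these series besides lineage. Sex is a candidate, because male geckos can have relatively larger heads, and head depth is one of the useful traits. To create a false lineage difference, however, the sex ratios would have to differ substantially. With every series near half and half, a shared sex effect largely cancels from the lineage means. It remains as scatter within lineages, so pooling may cost some accuracy, but it is unlikely to manufacture 85% success.

Next I consider whether the size correction really cancels size. A single regression can leave some size signal in the residuals if lineages differ greatly in length or allometry. That would matter if the two distinctive lineages were also the size extremes, which plotting the residuals against snout-vent length would show. With adults only and log-transformed traits, I expect a modest effect, and it would alter the explanation more than the ability to identify them.

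Finally, the reference specimens must resemble the unknowns. Preservation can change heads and toes, but similar histories and one blinded observer leave little room for a lineage-specific bias here. Differently preserved material or another measurer could give somewhat lower accuracy.

I would conclude that proportions are a useful identification aid for two lineages, mainly through head depth and toe length. The other seven carry real shape information, since 30 to 50% is well above the roughly 11% expected by chance, but they overlap too much for individual identification. The 85% represents about 13 of 15 animals, so it is approximate, and I would check the confusion matrix for how often other lineages are wrongly given those two names. For comparable adults, measurements can support provisional identification of those two, while the rest need genotyping or other characters. Their overlap does not undermine their genetic distinctness.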